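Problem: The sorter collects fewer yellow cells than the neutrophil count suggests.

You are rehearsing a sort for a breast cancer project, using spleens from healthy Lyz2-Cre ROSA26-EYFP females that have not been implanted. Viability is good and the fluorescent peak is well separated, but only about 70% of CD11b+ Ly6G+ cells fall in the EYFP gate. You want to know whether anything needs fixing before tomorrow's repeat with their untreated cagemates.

The usual check is against the healthy blood and spleen range of 60–80%, a benchmark that can mislead inside tumors. There, even with homozygous Cre, labeling may reach only a fifth of neutrophils and half of monocytes, macrophages and CD11b+ dendritic cells, while the lung stays better labeled. Reports are mixed, so measure the positive fraction within surface marker gates once you have tumors.

These spleens come from healthy animals, so the benchmark holds. Your 70% is normal. Keep the settings and run tomorrow's sort.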